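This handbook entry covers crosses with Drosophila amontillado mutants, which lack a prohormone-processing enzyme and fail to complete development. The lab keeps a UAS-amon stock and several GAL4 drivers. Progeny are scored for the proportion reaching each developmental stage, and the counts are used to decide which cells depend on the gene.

The customary approach assigns function to whichever driver rescues, but rescue shows only that a source is sufficient.

1. Test peptide-producing cells, other native sites and a tissue lacking the enzyme. Worm convertases sometimes rescue from tissues without detectable substrate, possibly through secretion.
2. Use siblings lacking the rescue construct as negative controls, because an unrelated tissue might work.
3. Check each phenotype afresh. Worm findings vary between labs, rescue is often confined to particular neurons, and flies may differ.
4. Remove endogenous amon from each candidate tissue, because this tests where it is normally required.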